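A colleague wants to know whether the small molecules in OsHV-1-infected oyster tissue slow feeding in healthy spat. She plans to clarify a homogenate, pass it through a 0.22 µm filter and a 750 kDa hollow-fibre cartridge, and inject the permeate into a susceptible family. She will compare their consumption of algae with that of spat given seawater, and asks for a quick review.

Around one OsHV-1 genome in twenty passes a 750 kDa cartridge, perhaps through its wider pores, and the resulting permeate kills susceptible spat when injected. That is a reduction of just 1.3 logs, so an injection that would have held four million genomes still holds two hundred thousand. Her spat could stop feeding simply from viral disease, and a seawater comparison would not reveal the mistake.

I recommend adding a 500 kDa cartridge downstream of the existing one. Homogenate taken through both has little or no qPCR signal and no longer kills. She should confirm this on her own equipment with about 10 ml of undiluted material. After making the fractions up to the original volume, she should measure feed, retentate and permeate by qPCR and work out the genomes delivered to each animal. She should then inject 100 µl of permeate into susceptible spat, with feed and seawater groups alongside, record deaths, and check the survivors by qPCR.

The feeding measurements should wait until she has a permeate that neither kills nor infects.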